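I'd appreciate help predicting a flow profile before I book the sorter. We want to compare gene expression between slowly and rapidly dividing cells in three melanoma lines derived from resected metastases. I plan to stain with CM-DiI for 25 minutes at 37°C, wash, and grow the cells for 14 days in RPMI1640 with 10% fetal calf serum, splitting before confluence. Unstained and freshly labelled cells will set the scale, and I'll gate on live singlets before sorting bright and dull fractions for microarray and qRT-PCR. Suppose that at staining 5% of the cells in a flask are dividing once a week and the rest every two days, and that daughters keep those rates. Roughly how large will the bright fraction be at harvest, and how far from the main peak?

The detail that matters for your booking is that the slow cells get outgrown while they are retaining dye. In 14 days they divide twice, whereas the rest divide seven times. For every 100 starting cells, the 5 slow ones become 20 and the 95 fast ones become 12,160. The bright fraction will therefore be about 0.16%, or roughly 1 cell in 600. Splitting removes both types in proportion, so it leaves that figure unchanged.

With dye halving at each division, the slow cells keep about 1/4 of the freshly labelled intensity and the fast cells about 1/128. That puts the bright cells roughly 32-fold, or 1.5 logs, above the main peak. Dye loss and uneven staining or partitioning will broaden the distributions, and the gap will shrink somewhat if the main peak approaches autofluorescence, which your unstained control will reveal. Expect a sparse cluster or tail, easier to see on a dot plot than on a histogram.

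One might wonder whether the slow cells are a product of culture and absent from tumours. To upset this prediction, culture would have to change their division rates during the chase, but you have specified stable rates, and splitting before confluence limits crowding-induced arrest. Whatever made them slow, they dilute the dye in the same way, and both fractions share a flask, so your comparison within these lines stands.

Plan on about 1,600 bright cells per million live singlets, before sorting losses. Running 20 million cells per line would give roughly 30,000 and take about an hour at 5,000 events per second. Gate on approximately the brightest 0.1 to 0.2%, since a top 5% gate would contain mostly fast cells. Take the dull fraction from the main peak, and use a low-input RNA preparation for both.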